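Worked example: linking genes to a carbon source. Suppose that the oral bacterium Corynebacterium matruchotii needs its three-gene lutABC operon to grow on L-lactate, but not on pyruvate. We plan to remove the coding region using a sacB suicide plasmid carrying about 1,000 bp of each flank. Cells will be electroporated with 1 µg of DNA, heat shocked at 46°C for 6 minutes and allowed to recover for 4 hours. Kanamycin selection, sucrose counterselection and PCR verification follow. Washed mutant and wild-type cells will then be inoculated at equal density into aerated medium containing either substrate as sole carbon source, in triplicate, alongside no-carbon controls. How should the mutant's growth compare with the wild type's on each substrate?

Growth on L-lactate begins with its oxidation to pyruvate, the step that LutABC carries out. Pyruvate supplied in the medium enters metabolism after that step, so it bypasses the deletion. Washing removes carried-over nutrients, and the no-carbon cultures show how much growth comes from stored reserves.

Could an accidental mutation or a disturbed neighbouring gene produce the same pattern? It would have to block lactate use while sparing pyruvate use, because a general defect would show on both substrates. Electroporation and a brief heat shock are barely mutagenic, and very few genes offer such a specific target. The exchange also leaves no resistance cassette to interfere with nearby transcription, and PCR confirms the junction. Neither possibility is likely enough to alter the prediction.

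The wild type should therefore grow on both substrates. **On L-lactate, the mutant should stay at about the level of its no-carbon control, while on pyruvate it should grow at about the same rate and to the same density as the wild type.**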